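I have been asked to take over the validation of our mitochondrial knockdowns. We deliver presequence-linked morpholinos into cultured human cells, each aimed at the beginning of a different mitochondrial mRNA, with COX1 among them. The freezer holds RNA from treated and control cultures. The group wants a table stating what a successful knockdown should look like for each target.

I cannot write "RNA unchanged" throughout just because morpholinos do not cleave. COX1 mRNA can drop fast and far in cells, though not with an internal-site morpholino or in isolated mitochondria. Other targets may stay level. I will therefore define success by reduced labeling of new protein under emetine, and measure each RNA against nuclear and untargeted mitochondrial references within 48 hours. Lost translation might explain the depletion, but labs disagree about what ribosome inhibitors do to this mRNA, so every row needs checking in our cells.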